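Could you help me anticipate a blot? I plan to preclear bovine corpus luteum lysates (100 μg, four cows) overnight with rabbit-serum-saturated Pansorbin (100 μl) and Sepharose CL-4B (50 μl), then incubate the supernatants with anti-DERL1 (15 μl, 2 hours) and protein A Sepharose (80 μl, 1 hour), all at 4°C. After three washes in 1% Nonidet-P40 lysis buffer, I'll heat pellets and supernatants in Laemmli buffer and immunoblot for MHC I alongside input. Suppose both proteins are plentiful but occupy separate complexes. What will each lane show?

Nonidet-P40 at 1% dissolves the ER membrane, so proteins that merely share that membrane end up in separate micelles. Anti-DERL1 and protein A will collect DERL1 and whatever stays bound to it. If MHC I belongs to other complexes, it will remain in solution.

Could a plentiful protein still reach the pellet by carryover and mimic an interaction? It would have to survive the washes, either in trapped liquid or stuck to the beads. If each wash is about 1 ml, it dilutes the trapped liquid roughly tenfold or more, leaving around a thousandth or less after three. Your overnight preclear also removes much of the material that sticks to rabbit IgG, protein A or Sepharose. Carryover should therefore amount to a trace on a long exposure at most.

When reading the blot, remember that Laemmli buffer releases the precipitating antibody too. If your secondary recognises it, you will see IgG heavy chain at about 50–55 kDa and perhaps light chain near 25 kDa. MHC I heavy chain runs at about 42–45 kDa, and the input lane will mark its position.

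The input will show a strong MHC I band. The supernatant will show the same band, at nearly the same intensity if you load an equivalent fraction. Any preclearing pellets you run should have little or no MHC I, although they may show rabbit IgG and protein A background. The anti-DERL1 pellet should have essentially no MHC I band in any of the four cows, with only antibody chains visible if your secondary detects them.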